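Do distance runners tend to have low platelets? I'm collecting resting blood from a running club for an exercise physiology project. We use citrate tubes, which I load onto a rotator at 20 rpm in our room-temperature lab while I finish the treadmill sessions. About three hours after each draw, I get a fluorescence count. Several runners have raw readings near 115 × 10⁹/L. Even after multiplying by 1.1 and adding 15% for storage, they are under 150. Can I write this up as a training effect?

Not from these samples, because those runners probably have normal counts. Your storage allowance is about right for citrate sitting in a rack. Keeping it moving, however gently, makes platelets stick together and takes the three-hour loss to around 30%, roughly double. The fluorescence channel can't count the individual platelets in those clumps.

For the data you already have, do the following.

1. Check each tube's actual time on the rotator. Expect to be down roughly 15% at one hour, a quarter at two and 30% at three.
2. Apply the dilution factor once, so 115 × 1.1 = 126.5.
3. Divide by one minus the fractional loss, rather than adding a percentage. You get 126.5 / 0.70, or about 180.
4. Present the measured number with the estimate clearly marked as rough. Person-to-person variation is too large for it to reveal a subtle training effect.
5. Redraw and count promptly. Don't let a negative smear talk you out of this, as tiny aggregates may not be scored.

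From now on, collect EDTA for counts, since it reads nearly the same after hours of turning. If someone clumps in EDTA, run citrate immediately or stand a magnesium sulfate tube upright until you're free. Invert at the draw and again just before measuring, and otherwise leave it alone. On your rotator, magnesium sulfate would lose its advantage and drop by about a third.

These sizes aren't established for every analyzer, speed or temperature, so test your setup. Keep one tube from each person moving and a partner tube still. Count both in duplicate at baseline, at 15 minutes and then hourly. Work out 100 × (later − baseline) / baseline for each, and permit a holding time only if the confidence interval for the typical change lies inside your bias limit, for example ±4.5%. Judge each time point directly, because citrate falls fastest early and a line through the origin makes short waits look safer than they are.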